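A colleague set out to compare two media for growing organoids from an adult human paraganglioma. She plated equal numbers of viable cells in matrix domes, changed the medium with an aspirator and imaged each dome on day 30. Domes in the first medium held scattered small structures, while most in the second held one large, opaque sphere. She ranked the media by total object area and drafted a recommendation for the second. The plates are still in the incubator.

An image of a dome measures organoid yield only if the organoids are in the dome. In adult pheochromocytoma, a closely related tumour, they can form outside it from about two weeks onwards. The interior instead develops a mesenchymal-looking mesh that pulls into a dense cluster by about four weeks. Her ranking might therefore reward contraction while ignoring the organoids. That pattern rests on scant evidence and may not hold for paraganglioma, but her plates allow a check.

She should acquire 4× mosaics spanning each well and the gel's depth, then inspect structures at 10× or 20×. With one size cutoff for both media, she should list external organoids, internal organoid-like structures and dense clusters separately. The comparison should use organoids per viable cell plated, with clusters excluded.

Further feeds should be manual, with the old medium examined. Collection should begin with the medium and a floor rinse, and the spheres should be kept apart. Because aspiration may have removed loose organoids, and no baseline images identify plated aggregates, the ranking remains provisional until repeated.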